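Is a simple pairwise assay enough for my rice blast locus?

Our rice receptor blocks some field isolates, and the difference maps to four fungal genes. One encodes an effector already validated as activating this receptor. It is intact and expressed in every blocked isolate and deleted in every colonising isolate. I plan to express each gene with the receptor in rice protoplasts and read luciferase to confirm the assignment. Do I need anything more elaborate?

Patterns like yours arise when a fungus loses the effector that a receptor detects. Isolates retaining it are stopped, those without it grow, and mapping lands on the deletion. Your pairwise plan is appropriate.

It would fall short if colonising isolates still expressed an intact effector, perhaps encoded elsewhere. The mapped gene could then be a suppressor, and you would need receptor, effector and candidate together to look for rescue. But your validated effector is inside the interval, and its absence accounts for every colonising isolate. Nothing is left for suppression to explain.

Clone the four genes from a blocked isolate, plus any differing alleles that colonisers retain. Remove signal peptides if the receptor is intracellular. Compare receptor plus each construct against receptor plus neutral plasmid, using equal DNA totals within each protoplast preparation. Include each construct without receptor to check toxicity, and lower the receptor dose if it kills alone.

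A reproducible, receptor-dependent fall in luciferase with the known effector, and none with its neighbours, would confirm your assignment.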